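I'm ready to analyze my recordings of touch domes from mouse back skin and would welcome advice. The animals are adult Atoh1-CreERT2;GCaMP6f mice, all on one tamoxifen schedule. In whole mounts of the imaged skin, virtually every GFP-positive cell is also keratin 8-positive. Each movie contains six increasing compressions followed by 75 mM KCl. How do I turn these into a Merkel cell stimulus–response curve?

Outline each labeled cell body separately and treat its trace as a Merkel cell's response. That attribution becomes unsafe in adult palate and gingiva, where Atoh1-CreERT2 can mark mostly other epithelial cells that also react to compression. You are working in skin, and the label in your imaged tissue coincides with keratin 8, so the standard analysis is appropriate.

Register each movie, check that the outlines stay on their cells, and remove frames pushed out of focus. Subtract background, average the frames just before each press to obtain F0, and take the peak of (F − F0)/F0 afterward.

Drop cells that remain bright after a press or fail the KCl check. Keep those that respond only to KCl in your count, because they are viable nonresponders.

Plot peak amplitude against displacement for each cell, then summarize within each mouse before averaging across animals. Show the fraction responding at each of the six steps alongside the curve. Your present cross is suitable for finishing the project.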